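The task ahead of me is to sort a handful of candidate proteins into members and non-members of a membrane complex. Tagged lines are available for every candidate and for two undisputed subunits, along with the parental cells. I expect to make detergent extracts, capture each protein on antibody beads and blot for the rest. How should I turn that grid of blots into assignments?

It's tempting to keep only pairs that retrieve each other. Yet in the ER membrane protein complex of insect-stage *Trypanosoma brucei*, recovery between real subunits is often one-sided. A similar tendency here would make me discard members. Since other labs' results are mixed, I need to see what my undisputed subunits do.

I'll begin with a native gel to separate assembled complexes, sharing one mild extract between that and both pull-downs. Parental cells will expose antibody background and nonspecific capture, and I'll probe the eluates for an unrelated protein too.

If the undisputed pair co-migrates with one-sided recovery, mutual retrieval goes out as a requirement. If recovery is mutual, I'll examine one-sided candidates after removing a known subunit, looking for the native band to disappear while the protein survives. If even gentle extraction breaks the complex, these gels can't settle assignments.

Otherwise, candidates run beside a known member, and any absent band sends me to lower detergent concentrations before retagging or exclusion. I'll assign membership on repeatable co-migration plus a specific pull-down from either side.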